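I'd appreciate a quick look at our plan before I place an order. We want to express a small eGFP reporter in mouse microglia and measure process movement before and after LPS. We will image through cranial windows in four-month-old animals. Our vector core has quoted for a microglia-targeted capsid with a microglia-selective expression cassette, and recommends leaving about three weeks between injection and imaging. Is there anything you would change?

Your microglia are inside an adult brain, where they really are hard to transduce. Special capsids and long waits can be wasted on neonatal mouse shake-off cultures in serum, where plain AAV-DJ can work in two days, though labs disagree and it needs testing locally. That shortcut cannot be assumed in living animals, so order what the core proposes and keep the three weeks. Inject a small pilot group first, confirm with Iba1 staining that the labeled cells are microglia, and check for activation around the injection site.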